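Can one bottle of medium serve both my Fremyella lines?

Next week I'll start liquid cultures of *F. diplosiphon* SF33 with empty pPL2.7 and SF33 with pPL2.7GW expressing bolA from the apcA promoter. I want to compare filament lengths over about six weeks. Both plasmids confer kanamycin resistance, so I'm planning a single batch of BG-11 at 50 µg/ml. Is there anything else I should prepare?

Leave the antibiotic out of the big bottle and add it to each flask, because 50 µg/ml will cost you the bolA culture. Sharing a resistance marker doesn't give these lines the same tolerance. Empty-vector SF33 is fine at 50, while SF33 with your construct tolerates less than a tenth of that. Give it 3.5 µg/ml, where it both grows and overexpresses. That's also its upper limit, so don't round up to 5.

Whenever you split the cultures, centrifuge a little and hold the tube against white paper. Blue or pink liquid above the pellet points to phycobiliproteins escaping from lysed cells. Keep this up for all six weeks, since a good start doesn't guarantee survival. You should also run an immunoblot to confirm that BolA exceeds the empty-vector level.

Prepare one extra flask of untransformed SF33 at 3.5 µg/ml. That dose isn't proven to stop plasmid-free cells, so follow plasmid retention if this flask grows. Keep your empty-vector stock at 50, and grow both sets of comparison flasks at 3.5.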